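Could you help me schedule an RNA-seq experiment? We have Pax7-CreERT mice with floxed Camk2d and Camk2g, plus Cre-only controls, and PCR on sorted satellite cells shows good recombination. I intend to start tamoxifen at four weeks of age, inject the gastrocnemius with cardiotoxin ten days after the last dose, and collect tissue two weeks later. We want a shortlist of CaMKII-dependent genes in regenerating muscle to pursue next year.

Your shortlist depends on the kinase being absent, and on that schedule it probably won't be. Quiescent satellite cells can retain CaMKII for at least three months after deletion, while existing fibers keep intact genes. Real targets could therefore look unchanged, even with a longer wait. Sequence after a second injury, using the first to dilute the protein through cell division.

1. Give both genotypes tamoxifen for six consecutive days, then weekly until week 8.
2. Inject cardiotoxin at week 8 and allow eight weeks of repair.
3. At week 16, isolate myoblasts from the injured muscles of a separate cohort and blot for CaMKII against controls. Your PCR cannot show protein loss.
4. Once depletion is confirmed, reinjure the same muscle in the remaining mice.
5. Collect RNA and sections 14 days later.

Also save week-16 tissue for RNA, fiber sizes and Pax7 counts, so you can recognize differences left by the first repair. Your hits may originate in fibers or stem cells, since both will carry the deletion. The evidence for persistence is preliminary, but you can check it by blotting freshly sorted satellite cells after tamoxifen.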